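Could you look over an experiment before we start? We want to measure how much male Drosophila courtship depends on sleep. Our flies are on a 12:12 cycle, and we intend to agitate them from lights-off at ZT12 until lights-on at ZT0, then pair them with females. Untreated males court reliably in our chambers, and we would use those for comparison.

Expect little change from that night alone. Delaying it to ZT16-ZT4 weakens courtship, while sixteen hours cuts it drastically, so run ZT12-ZT4 with 15 seconds of shaking per minute.

Add males shaken during ZT20-ZT4 for 30 seconds per minute. They get equal agitation and finish simultaneously, but can sleep longer. Half an hour afterward, film both groups and untreated males for ten minutes. If the eight-hour group courts much more than the sixteen-hour group, total agitation cannot explain the deficit. Pilot this locally, as its generality is uncertain.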